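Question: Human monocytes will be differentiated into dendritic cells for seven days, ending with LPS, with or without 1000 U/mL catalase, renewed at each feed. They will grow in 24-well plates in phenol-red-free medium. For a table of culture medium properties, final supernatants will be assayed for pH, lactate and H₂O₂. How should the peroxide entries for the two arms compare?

Model answer: The enzyme might lose activity over a week at 37 °C, but renewal at each feed covers that.

Removing a cell product for days invites another doubt, because cells may respond by making more. This misleads whenever depletion around them is taken as evidence of depletion within them. Indeed, dendritic cells grown with catalase can show a stronger intracellular oxidant signal, probably from raised production, so their phenotype can't simply be put down to oxidant loss.

The table, however, describes only the medium, which is sampled directly. Whatever extra peroxide the cells release is already counted in that measurement, and the net change under these conditions is still a fall. Their interiors may well become more oxidised without making the entry wrong.

Expect roughly a third less peroxide with catalase. Assay the supernatants as usual with Amplex UltraRed, peroxidase and a standard curve, and tabulate the values.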